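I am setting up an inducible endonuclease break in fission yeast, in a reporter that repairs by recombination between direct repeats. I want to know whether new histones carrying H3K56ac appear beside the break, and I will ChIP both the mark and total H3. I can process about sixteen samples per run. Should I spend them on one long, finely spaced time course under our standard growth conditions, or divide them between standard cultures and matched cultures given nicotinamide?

An acetylation ChIP signal arises from the marked histones that have arrived, less those that have left or been deacetylated before fixation. At an HO break repaired by single-strand annealing in budding yeast, sirtuins keep H3K56ac from building up, so the mark per H3 shows no rise even as histones return. That may not hold in fission yeast, but an untreated course alone would leave a flat result ambiguous.

Take the second option. Split one culture and give half 25 mM nicotinamide, the budding yeast dose, checking that it works in your cells. Cluster your eight times between induction and completed repair, including a pre-cut sample, because in budding yeast the signal fades even with the drug.

At about 0.6 kb from the break and at an uncut locus, calculate (H3K56ac IP/input)/(H3 IP/input) relative to each culture's pre-cut value. A rise only at the treated break, with similar repair and H3 recovery in both halves, fits masking. If the untreated half rises too, you can drop the drug. Start with the paired cultures.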